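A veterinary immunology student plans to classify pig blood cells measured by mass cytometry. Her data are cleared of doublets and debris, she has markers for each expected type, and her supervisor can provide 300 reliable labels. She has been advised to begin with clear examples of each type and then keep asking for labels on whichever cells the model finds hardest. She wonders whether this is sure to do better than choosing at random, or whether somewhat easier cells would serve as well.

**1. What happens if she settles for somewhat easier cells?**

Selecting at the 75th percentile of entropy, or the 25th percentile of maximum probability, consistently yields a worse classifier than random sampling. She would run all those rounds and end up behind where a simple random draw would put her.

**2. Can she count on the advice?**

Yes. It consistently beats random sampling on cleaned mass cytometry data with 100 to 500 reliable labels, and those are her conditions. The opening examples may contribute part of the benefit, so she should follow both halves of the advice.

**3. What exactly should she do?**

She should cycle through the expected types, taking the remaining cell with the highest mean marker expression each time, until 20 are labeled. Next she should fit a random forest to 20 principal components of scaled, centered arcsinh intensities. Her supervisor then labels the 10 highest-entropy cells, omitting any independently confirmed as doublets or debris. She should refit and repeat until she has all 300 labels.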